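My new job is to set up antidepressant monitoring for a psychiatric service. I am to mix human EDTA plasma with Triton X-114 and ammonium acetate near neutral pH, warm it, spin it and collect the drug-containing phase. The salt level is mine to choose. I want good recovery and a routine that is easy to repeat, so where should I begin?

The obvious move is to add plenty of salt and decant. But at 20–30% (w/v), my extract can end up between two aqueous layers, and I would pour away only the top one. The other would stay and dilute it.

If I really needed that much salt, I would count the layers first, then see whether pulling out the bottom one by microsyringe beats simply pouring. Yet 10% gives two layers and only slightly lower average recovery than 20%. I will use 10% and decant.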